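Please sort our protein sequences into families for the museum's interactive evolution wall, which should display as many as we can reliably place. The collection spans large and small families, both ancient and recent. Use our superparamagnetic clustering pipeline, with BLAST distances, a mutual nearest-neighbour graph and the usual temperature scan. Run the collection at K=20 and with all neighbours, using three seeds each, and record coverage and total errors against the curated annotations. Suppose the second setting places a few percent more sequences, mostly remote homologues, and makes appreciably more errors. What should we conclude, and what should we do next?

The tempting reading is that remote homologues come at an unavoidable price in errors, but I have only compared two widely separated settings. At K=20, each sequence has twenty neighbour slots, and an edge needs both ends to choose each other. In a large family, close relatives can fill every slot, shutting out a distant member even when its BLAST match is convincing. In a small family there are slots to spare, so raising K mostly admits weak or shared-domain matches. Allowing all neighbours relieves the crowding and admits those doubtful links at the same time.

The gain and the damage therefore need not arrive together. Forty or eighty slots might recover most of the remote members before many false bridges form. I think that is plausible, though if true and false matches have similar scores, no setting will separate them.

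Seed noise is an unlikely explanation provided the three runs agree, and the temperature scan should absorb much of the shift caused by a denser graph. Curated annotations might split real remote relatives and exaggerate the errors, but I have no evidence of that and wouldn't put unsupported families on a public wall. Total errors are a more immediate limitation. They would rise somewhat just from placing more sequences, and they don't tell me whether the newcomers are wrong or previously correct families have merged.

For now I conclude only that the unrestricted graph buys a little coverage with more mistakes, and I'll keep K=20 as the provisional display. Next I'll run K=40, 80 and 160 with the same distances, seeds and temperature scan, scoring newly placed sequences separately from those already placed. The wall will get the setting with the greatest coverage whose additions are about as accurate as the K=20 placements and whose existing families stay intact. If none qualifies, K=20 stays.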